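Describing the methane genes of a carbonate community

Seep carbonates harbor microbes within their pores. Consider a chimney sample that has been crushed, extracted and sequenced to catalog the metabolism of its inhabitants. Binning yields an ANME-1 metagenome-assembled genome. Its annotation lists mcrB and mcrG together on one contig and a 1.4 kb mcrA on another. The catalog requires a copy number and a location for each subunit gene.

Most analysts would count the annotations and enter one mcrA. However, some ANME-1 carry both a 1.7 kb operon copy and a separate truncated copy. If assembly breaks inside the former, its remnant may go unannotated.

Search the raw DNA from mcrG to the contig end against full-length ANME-1 McrA in all six frames. Then inspect the short gene's neighbors. A terminal fragment, together with XerC/XerD-type integrases flanking the short gene, indicates two probable copies. If too little DNA remains to search, leave the count unresolved. This pattern is known only from metagenome assemblies, so seek confirmation by PCR or long reads.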